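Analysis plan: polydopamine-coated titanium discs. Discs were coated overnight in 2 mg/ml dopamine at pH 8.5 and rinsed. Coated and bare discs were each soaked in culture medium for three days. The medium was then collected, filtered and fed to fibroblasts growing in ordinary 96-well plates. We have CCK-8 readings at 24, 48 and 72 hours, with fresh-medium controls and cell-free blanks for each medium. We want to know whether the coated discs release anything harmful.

The usual first step is to subtract the blanks and express each reading as a percentage of its same-day control. That would need more interpretation if the cells grew on polydopamine, which can improve early attachment yet slow division, lowering later readings without toxicity. Reports of this differ between laboratories, so anyone seeding onto the coating should check with cell counts. However, the effect requires contact, and these fibroblasts receive only filtered medium. We will therefore calculate the percentages as usual, compare coated-disc with bare-disc extracts, and follow up any reproducible drop as possible harm from released substances.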